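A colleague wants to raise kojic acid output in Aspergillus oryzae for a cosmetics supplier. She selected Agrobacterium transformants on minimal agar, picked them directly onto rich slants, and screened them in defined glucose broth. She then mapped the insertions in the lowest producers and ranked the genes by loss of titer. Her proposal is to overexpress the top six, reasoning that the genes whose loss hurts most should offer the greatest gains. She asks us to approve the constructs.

The colonies went directly from the selection plate to rich slants, so the screen was their first test of growing alone on defined medium. A nutritional mutant could have survived selection, possibly fed by residual bacteria or untransformed mycelium, though this route has not been demonstrated. It would then starve in the broth and rise to the top of her ranking. Overexpressing its gene might do nothing for kojic acid.

Hold the constructs until the ranking is rebuilt. She should obtain bacteria-free, single-spore cultures on rich agar, then plate equal doses of washed spores separately on rich, drug-free minimal and screening media. After a week, she should compare colony size and density with the parent. Strains that flourish only on rich agar need rescue tests with amino acids, vitamins and nucleobases, in mixtures and then individually, plus alternative carbon and nitrogen sources.

Next she should measure biomass and titer in broth. If a supplement restores both, the gene probably affects production through growth. The six targets should come from strains with normal biomass and low titer, after complementation confirms each gene.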